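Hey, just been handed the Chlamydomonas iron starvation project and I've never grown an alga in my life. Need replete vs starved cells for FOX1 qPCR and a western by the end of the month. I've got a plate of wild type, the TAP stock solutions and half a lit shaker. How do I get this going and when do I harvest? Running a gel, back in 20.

Inoculate a loopful into 25 ml of TAP today, at about 24°C and 140 rpm under continuous light (50 to 100 µmol photons/m²/s). Meanwhile, make iron-free trace elements, since Hutner's contains iron, and soak flasks in dilute HCl, then rinse with ultrapure water.

After three or four days, wash the cells twice in iron-free TAP (2,000 g, three minutes). Seed three 50 ml cultures per condition at 100,000 cells/ml, with 20 µM Fe-EDTA or none.

Harvest at 2 to 4 million cells/ml, usually three to five days later, freezing pellets from 15 ml for RNA and 30 ml for protein. If the starved cells stall, use 0.25 µM iron. FOX1 rises before they yellow, so don't wait for that.

Order the antibody and primers now, with CBLP as your reference.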